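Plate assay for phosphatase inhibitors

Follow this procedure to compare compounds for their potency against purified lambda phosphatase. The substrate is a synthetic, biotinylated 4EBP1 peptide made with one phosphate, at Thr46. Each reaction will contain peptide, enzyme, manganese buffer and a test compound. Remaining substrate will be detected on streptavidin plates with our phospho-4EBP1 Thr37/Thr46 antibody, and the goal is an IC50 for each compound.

1. Read the signal as remaining phosphopeptide. This antibody is ambiguous when singly and doubly phosphorylated forms coexist, as in gastric carcinoma cells, where high-dose rapamycin raises the single form and lowers the double. Here the substrate starts with one phosphate and can only lose it, so the antibody has just one form to bind.

2. Prepare a dilution series of each compound at constant solvent concentration. Include enzyme-free wells and enzyme-plus-vehicle wells, which define full and zero inhibition.

3. Start the reactions together and stop them within the linear phase, so that substrate loss reflects enzyme rate.

4. Bind the peptide to the plate, wash, and develop with the antibody as usual. A stronger signal means that more phosphate has survived.

5. Calculate percentage inhibition as 100 × (sample − vehicle)/(enzyme-free − vehicle), which puts all plates on one scale.

6. Fit a four-parameter logistic curve against log concentration, and rank the compounds by IC50, with the lowest first.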